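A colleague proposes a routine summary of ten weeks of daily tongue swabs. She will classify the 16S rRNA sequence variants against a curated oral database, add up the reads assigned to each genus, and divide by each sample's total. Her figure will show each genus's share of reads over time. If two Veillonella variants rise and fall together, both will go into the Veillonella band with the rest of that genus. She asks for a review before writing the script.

Go ahead and sum the variants by genus as proposed. For each swab, add the reads assigned to a genus, divide by all reads in that swab, and plot the result against the date.

Combining variants causes trouble when similar trajectories are taken as proof of a single organism. On the human tongue, some variants from different bacterial families keep almost perfect pace with one another, so a merge based on that behavior would very likely record two organisms as one.

Her grouping comes from taxonomic assignment, and her output is a share of reads per genus. Correlation decides nothing, and no organisms are being counted. The two Veillonella variants could be different gene copies inside the same cells, or they could come from two separate strains. Either way, their reads belong to Veillonella and the band has exactly the same height. Searching genomes to tell those possibilities apart would not alter the figure.

The script needs no additional step. She should label the axis as the proportion of 16S reads and make the plot.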